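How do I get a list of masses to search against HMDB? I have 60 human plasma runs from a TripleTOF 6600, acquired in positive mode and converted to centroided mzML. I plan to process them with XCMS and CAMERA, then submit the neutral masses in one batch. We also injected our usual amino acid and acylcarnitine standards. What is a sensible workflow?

Best answer: Begin by setting `prefilter = c(0, 0)` in `CentWaveParam`. The default requires three scans reaching intensity 100, which on centroided TripleTOF data can remove most adducts and fragments while sparing most [M+H]+ ions. Your table looks healthy, but CAMERA needs two related ions per mass, so many compounds never reach your search.

List your standards' co-eluting companion ions from raw spectra, and tighten settings only while those survive. Group with `groupFWHM`, relaxing `groupCorr` if it separates known pairs. Evidence for this is limited, so compare correct neutral masses with the prefilter on and off before searching.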